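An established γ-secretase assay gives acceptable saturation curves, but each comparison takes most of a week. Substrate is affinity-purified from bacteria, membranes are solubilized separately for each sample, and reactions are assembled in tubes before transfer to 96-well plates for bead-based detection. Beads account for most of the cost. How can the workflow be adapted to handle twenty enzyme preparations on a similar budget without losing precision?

Move detection to low-volume 384-well plates, and run the solubilizations and reactions in parallel in 96-well format. Going from 50 µL to 10 µL at the same bead concentration buys five times as many wells, so twenty preparations cost about what four did.

I'd set it up this way:

- Prepare membranes ahead and freeze single-use aliquots at matched protein concentration. Solubilize all twenty together, typically in 1% CHAPSO for an hour on ice, and clear them in a small-volume ultracentrifuge rotor.
- Purify enough substrate for each run and use it immediately. Frozen C99 can give erratic bead signals at low substrate, probably through aggregation, so before relying on one large batch, check that low-substrate reactions made with it dilute proportionally.
- Assemble 10 to 20 µL reactions in sealed PCR plates, using a multichannel pipette and one master substrate series. Keep final CHAPSO constant at about 0.25%, and start and stop in the same order, within your established linear time.
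- Use eight concentrations in duplicate, spanning roughly 0.2 to 5 times Km. That takes 320 wells, leaving 64 for standards, inhibitor blanks and a reference preparation. Duplicate the reactions and read each once, since that captures more of the real error.
- Transfer about 2 µL into a final detection volume of 10 µL, provided that preserves your validated sample dilution. Seal, spin briefly and equilibrate to reader temperature, keeping Alpha beads in subdued light.

Before committing, run two preparations in both formats. Look for replicate CVs below about 10 to 15%, and Km and Vmax within your usual day-to-day spread. If small transfers add scatter, predilute and transfer 5 µL, or use 20 µL detection wells. Dispense beads with a repeating pipette, because reservoir dead volume can eat much of the saving.

With membranes ready, expect about two days per run, plus substrate purification. Repeat on separate days with positions shuffled. If you only need a ranking, screen at one low and one saturating concentration, then run full curves on the interesting preparations.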